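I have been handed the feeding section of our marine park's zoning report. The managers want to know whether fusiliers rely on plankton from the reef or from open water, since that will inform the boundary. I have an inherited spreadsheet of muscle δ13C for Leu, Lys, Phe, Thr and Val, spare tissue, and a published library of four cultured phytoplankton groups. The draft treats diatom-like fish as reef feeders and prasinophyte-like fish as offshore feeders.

Ordinarily I would train a discriminant model on whichever amino acids both tables contain, but that assumes the published separation survives. My table lacks isoleucine. Lysine can usually be spared, whereas without Ile diatoms and prasinophytes are likely to merge, leaving the boundary advice resting on unreliable labels.

My first request will therefore be Ile measurements on the spare tissue. Meanwhile, I will fit the cultures with and without Ile, each time subtracting every sample's panel mean from its values, and compare cross-validated errors for that pair. The overlap is known from just one library, so I need my own estimate.

If they merge, pooling them would erase the managers' question. Until Ile arrives, I can only compare individual centred amino acids among groups of fish.

Since habitat is the real target, I should also seek consumers of known feeding habitat for training, adding Phe and Lys δ15N to the carbon data. I will flag fish far from every cluster and avoid presenting assignments as percentages of diet.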